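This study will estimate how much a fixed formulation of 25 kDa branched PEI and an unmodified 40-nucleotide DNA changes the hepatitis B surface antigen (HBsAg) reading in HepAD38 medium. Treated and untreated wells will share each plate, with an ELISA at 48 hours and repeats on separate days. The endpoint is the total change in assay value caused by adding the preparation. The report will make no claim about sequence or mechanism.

Untreated wells will serve as the baseline. That choice would mislead in a study of sequence-specific knockdown, because in HepAD38 cells branched PEI and unmodified, non-targeting DNA of 30–40 nucleotides together lower measured HBsAg by about half, although each is inactive alone. Such a study would deliver its single strand with X-tremeGENE 9 or One-step DNA Transfecter and include a non-targeting control.

Here the endpoint covers everything the preparation does to the reading. The action of the complex belongs in that total, and dividing by a non-targeting complex would remove part of the quantity being estimated.

Concentrations will be read from each plate's standard curve, and replicate wells will be averaged within each condition. For each day, the treated mean will be divided by the untreated mean. The log ratios will be averaged across days and converted back to a percentage change with a confidence interval.

The analysis will proceed with the two planned groups, and the result will be reported as the formulation's overall effect on measured HBsAg at 48 hours.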